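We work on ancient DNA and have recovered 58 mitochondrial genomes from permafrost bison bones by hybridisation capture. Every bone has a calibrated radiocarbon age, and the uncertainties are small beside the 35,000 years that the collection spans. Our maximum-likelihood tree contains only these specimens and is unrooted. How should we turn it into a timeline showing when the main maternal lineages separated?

The usual first move would be to let TreeTime choose a root by regressing genetic distance on age. Dated bones pose the same problem as serially sampled microbes, though. Regression ignores shared ancestry and can choose the wrong root, forcing branch durations that conflict with their substitutions even when the clock is right.

Use the regression plot only to explore temporal signal, and make root placement part of the dating fit. Convert ages to calendar dates that increase towards the present, express branch lengths as substitution counts, and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Alternatively, use treedater or LSD with root search on.

Next, run the posterior predictive check in DiagnoDating and test residuals across posterior trees. If either fails, examine extreme branches and consider rate variation, population structure or weak signal. A pass does not guarantee the ages.

The support for this advice comes from simple strict-clock simulations on much shorter timescales. To see how much it matters for your bison, compare the roots and split dates from both approaches.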